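Staining for collagen IV is meant to outline every blood vessel in a brain section. In fixed rat tissue, however, it often misses the segments most thickly wrapped by cells called astrocytes, possibly because the antibody is kept out. More generally, a count that depends on binding can omit whatever is best covered.

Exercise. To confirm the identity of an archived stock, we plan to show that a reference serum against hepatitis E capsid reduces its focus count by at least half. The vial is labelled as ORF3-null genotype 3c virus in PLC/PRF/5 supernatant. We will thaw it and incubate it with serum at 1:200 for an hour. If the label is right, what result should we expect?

Solution. Recognition is serving as proof of identity, but a concealed target goes unrecognized however good the antibody. The capsid corresponds to the vessel's collagen, and a host-derived envelope to the astrocytes. Expect no clear neutralization, so that a correctly labelled stock could be rejected.

Here the shielding is established. Deleting ORF3 might be expected to prevent envelopment, but PLC/PRF/5 cells release this mutant in a membrane, at RNA levels close to wild type.

Strip an aliquot as you would the parent virus. Bring it to 1% sodium deoxycholate, hold it for 2 hours at 37°C, and recover it on a 50 kDa ultrafilter. Titrate again, then test reference and negative sera on treated and mock-treated aliquots. A genuine stock should be neutralized by the reference serum after treatment.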